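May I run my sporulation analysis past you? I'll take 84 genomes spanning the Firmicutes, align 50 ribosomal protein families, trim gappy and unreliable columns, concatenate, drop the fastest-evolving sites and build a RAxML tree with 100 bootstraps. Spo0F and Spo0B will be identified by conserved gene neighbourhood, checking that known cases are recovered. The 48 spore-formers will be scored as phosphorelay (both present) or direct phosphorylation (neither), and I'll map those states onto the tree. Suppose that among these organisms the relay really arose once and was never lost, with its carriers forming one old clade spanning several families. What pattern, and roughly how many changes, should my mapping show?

A single origin with no losses puts every relay carrier on one branch, so could your sampling or tree break that up? Choosing different genomes changes how many tips a clade has, but it cannot split a true clade. Scattering would need several lineages to be badly misplaced, which is unlikely with 50 concatenated, trimmed ribosomal proteins. Some deep nodes may have weak support, but rearrangements within either group add no changes.

So you should see the relay spore-formers in one block spanning those families, with the direct-phosphorylation spore-formers outside it and non-spore-formers left unscored. Expect one change, a gain on the branch leading to that clade.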